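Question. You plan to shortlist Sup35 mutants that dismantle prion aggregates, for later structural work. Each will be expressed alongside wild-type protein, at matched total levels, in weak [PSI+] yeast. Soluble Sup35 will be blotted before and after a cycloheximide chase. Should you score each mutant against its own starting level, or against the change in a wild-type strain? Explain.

Model answer. The screen judges delivery to a pool by its contents, which understate delivery whenever material is also leaving. A tagged protein can carry RNA efficiently into plant peroxisomes yet barely be detectable there, possibly because it is then destroyed or exported.

Here monomer leaves by joining aggregates, even after translation stops. In weak variants the soluble pool therefore falls, and a useful mutant may only prevent the fall. Demanding a rise would reject it.

Choose the second way. Calculate after/before ratios at about 100 minutes, with at least five replicates. Shortlist mutants whose ratio significantly exceeds wild type's, whether or not it exceeds 1, provided that inhibiting Hsp104 with 3 mM guanidine brings back the decline.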